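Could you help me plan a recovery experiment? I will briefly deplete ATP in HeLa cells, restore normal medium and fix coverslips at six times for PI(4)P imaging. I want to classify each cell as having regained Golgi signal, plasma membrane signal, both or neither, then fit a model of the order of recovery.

Stain every time point with recombinant, dye-labelled SNAP-P4C under its complete saponin protocol, which displays plasma membrane, Golgi and endosomes together. An antibody would distort your classes, because a fully recovered cell would appear to lack Golgi signal in saponin, or surface signal in digitonin. The two reagents' patterns were obtained separately, so handling could account for the difference as well as the probe. Keep the handling intact.

Warm 4% paraformaldehyde with 0.2% glutaraldehyde in PBS to 37°C and fix on the bench for 20 minutes. Follow two rinses with 20 minutes in PBS containing 50 mM ammonium chloride. Transfer to ice and wash in 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂ at pH 7.2. Still on ice, give 45–60 minutes in this buffer supplemented with 500 nM probe, 0.5% saponin and 5% BSA. Wash cold three times. Post-fix in 2% paraformaldehyde for 20 minutes, moving from ice to the bench halfway, then quench, rinse and mount.

Locate the Golgi with a marker, set each compartment's threshold against that same compartment in untreated cells, and fit your model to the resulting class frequencies.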